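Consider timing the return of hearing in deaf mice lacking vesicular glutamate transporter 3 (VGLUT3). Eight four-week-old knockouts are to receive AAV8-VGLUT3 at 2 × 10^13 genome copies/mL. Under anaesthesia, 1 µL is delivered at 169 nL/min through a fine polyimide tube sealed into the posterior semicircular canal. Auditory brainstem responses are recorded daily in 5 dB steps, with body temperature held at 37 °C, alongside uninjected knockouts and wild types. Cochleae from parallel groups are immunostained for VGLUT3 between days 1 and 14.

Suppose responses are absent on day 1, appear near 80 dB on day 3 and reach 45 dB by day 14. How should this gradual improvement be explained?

We start with inner hair cells that detect sound but cannot load glutamate into their vesicles. The vector must enter them, uncoat and become transcriptionally active, and then VGLUT3 must accumulate on vesicles. That takes days and proceeds unevenly between cells.

Could we instead be watching recovery from the injection? A microlitre is substantial for a mouse inner ear, but we deliver it over about six minutes through a canal, without opening the cochlea. That route usually causes little threshold shift, whereas we need to explain 35 dB after day 3. Killed hair cells would not regenerate, so their loss could limit the final threshold but could not produce improvement. A small temporary shift remains possible, and injected wild types would measure it if exact early thresholds mattered.

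We should therefore read the improvement as progressive restoration of transmission as VGLUT3 builds up. More inner hair cells release adequately filled vesicles, recruiting enough synchronous nerve firing to give a response at lower sound levels. We expect the parallel cochleae to show increasing staining intensity or more positive cells. If staining plateaus well before thresholds do, the later gains would point to functional recovery of the previously silent synapses and pathway.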